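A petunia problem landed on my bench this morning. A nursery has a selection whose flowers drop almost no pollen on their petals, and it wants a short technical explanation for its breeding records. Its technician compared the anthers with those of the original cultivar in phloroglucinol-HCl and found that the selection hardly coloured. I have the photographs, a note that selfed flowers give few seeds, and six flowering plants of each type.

A quick report saying "low lignin likely keeps the anthers closed" could be wrong about both the lignin and the closure. The red colour comes mainly from coniferaldehyde residues, and it can all but vanish from walls that still have their lignin autofluorescence. Such anthers may open perfectly well and simply have little surviving pollen. Even restoring both traits with a gene would leave me unsure, since that gene could have two separate effects. The precedent is slim and comes from Arabidopsis, so I cannot guess the odds for petunia.

What I need most is to see the anthers open and to see what they hold. I will sample at least three plants of each type, cut sections from late buds through fresh flowers, and stain with toluidine blue. The original cultivar will set my timetable for septum and stomium opening. I must track the grains across that series, as an early bud could look reassuringly full.

Alongside that, I will soak undisturbed anthers in Alexander stain. Cytoplasm will show purple, while aborted grains will be shrunken and green. Dust from the petals would tell me nothing about what stayed behind.

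Any survivors will get DAPI and an in vitro germination test. Petunia sheds pollen with two nuclei, so two is my normal score.

Then I will clear anthers for the confocal, excite at 405 nm and collect 420–530 nm, locking the settings for both types. If the endothecium is dim as well as unstained, reduced deposition is plausible. If it glows normally, I will suggest altered composition, pending chemical analysis.

For the seed shortage, I will pollinate the selection with the original cultivar, since failure would point to a female problem as well. If a marker becomes available, reciprocal crosses of heterozygotes with that cultivar can reveal gametophytic effects through transmission below 50%.

I will write "failed dehiscence" only for pollen retained by late or absent opening. Collapsed grains in normally opening anthers will go down as abortion, with the staining in its own paragraph.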